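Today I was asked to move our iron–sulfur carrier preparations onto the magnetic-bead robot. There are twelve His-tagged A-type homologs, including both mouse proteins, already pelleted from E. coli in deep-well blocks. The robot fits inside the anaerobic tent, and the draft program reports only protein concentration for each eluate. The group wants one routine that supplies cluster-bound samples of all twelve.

I shouldn't assume the tent suits all twelve. Mouse ISCA2 purifies well anaerobically, but ISCA1 can precipitate that way while staying soluble and loaded in air. On beads, precipitation could simply look like poor expression. The evidence is mixed between labs, so I need to check our constructs.

I'll divide each pellet between two plates and run one inside and one outside with identical buffers. After clarifying the eluates, I'll collect full UV-visible scans, keeping the anaerobic plate sealed. These come first because air can switch cluster type or binding site without emptying the protein.

Any homolog whose scans differ in shape stays in the tent. For matching scans, I'll measure iron and sulfide per monomer, take the lower as occupancy for one [2Fe–2S] per dimer, and select by moles of soluble monomer × occupancy / 2. Anything recovered only outside needs independent cluster identification, probably Mössbauer spectroscopy on induced and uninduced ⁵⁷Fe-grown cells.

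We may therefore need two purification routines. I'll keep the transfer assays anaerobic for both.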